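In human gut isolate collections, a marker-based profiler can consistently report genomes from one species-level genome bin (SGB), assigned by average nucleotide identity (ANI), under another SGB, even with the matching database release. Most labels agree, but joining affected isolates to profiles by ANI label can give false absences or another bin's abundances.

The evidence is thin and comes from MetaPhlAn4's January 2022 database, and the frequency isn't established. Marker genes and whole genomes may point to different neighbours, or bins may be merged or missing in the marker database.

Classifiers with different rules need not agree just because they share label names. Another database or choice of reference genomes may change which bins disagree, so check by default with any marker-based profiler. It costs modest computing time and works whatever the cause.

The following recipe is workable, though its benefit to downstream results isn't established.

1. Run FastANI against each SGB's centroid genome, or a representative if none exists. Provisionally accept the best hit with over 94% identity and over 30% alignment. This identity cutoff is meant to accommodate species slightly broader than the usual 95% boundary, but permits up to 10–12% divergence within a bin.

2. Simulate reads, for example with ART (`-ss HS25`), from a random subset of every bin and from each genome that failed the ANI cutoff. Three to five genomes per bin at tenfold coverage is an unvalidated starting point. Profile each separately with your metagenomes' software version, database and settings, then compare labels.

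3. Keep labels that agree. Where all sampled members receive the same alternative label, relabel the whole bin, bearing in mind that sampling can miss a discordant minority. If results are mixed, first try profiling every member, checking for contamination and deciding individually.

4. Give genomes that failed the cutoff their profiler label, and exclude those that neither method assigns. If an ANI-labelled isolate goes undetected in its own reads, treat its abundance as unknown rather than zero.

A reassigned or rescued label predicts what the profiler will report, without proving species membership.

ANI labels suffice when you are only classifying or dereplicating genomes, or when abundances come from mapping reads directly to those same genomes. If abundances come from a marker-based profiler, check every bin and join on the label that the profiler reports.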